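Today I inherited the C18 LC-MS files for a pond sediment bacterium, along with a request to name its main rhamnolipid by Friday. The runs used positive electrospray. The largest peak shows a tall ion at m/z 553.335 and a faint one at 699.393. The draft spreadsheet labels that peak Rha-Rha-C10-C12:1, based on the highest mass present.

I cannot assume the heavier ion is the parent. The gap is one rhamnosyl residue, 146.058 Da, which electrospray can apparently add as well as remove. I will overlay both traces, looking for a separate, earlier di-rhamnolipid peak. If the faint signal only mirrors the tall one, my provisional call is mono-rhamnolipid with a suspected source artifact. Evidence for addition is thin, and intensity is not proof, so I will also compare retention with standards of both classes and see whether pure mono-rhamnolipid, similarly concentrated, gains a sugar in our source.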